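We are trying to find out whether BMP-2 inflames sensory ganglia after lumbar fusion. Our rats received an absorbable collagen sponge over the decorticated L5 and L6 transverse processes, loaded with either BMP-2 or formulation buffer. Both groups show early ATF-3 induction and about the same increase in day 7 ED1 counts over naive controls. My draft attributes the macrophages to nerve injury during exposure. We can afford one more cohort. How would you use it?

Use it to add rats that have the identical exposure and decortication but receive no sponge. Collagen soaked in buffer can recruit macrophages to a ganglion it probably does not contact, and both your groups had it. ATF-3 cannot justify your attribution, since the operation alone can induce it equally strongly with less macrophage accumulation.

1. Run naive, surgery-only, buffer-sponge and BMP-2-sponge groups together.
2. Sample around day 1 for ATF-3, day 3 for inflammatory transcripts and day 7 for macrophages.
3. Count ED1-positive cells per area in ganglion and spinal nerve, as bulk CD68 mRNA can miss a difference.
4. For each outcome, calculate surgery-only minus naive for the operation, buffer-sponge minus surgery-only for the implant, and BMP-2-sponge minus buffer-sponge for the drug.
5. Compare the counts with pain timing and inflammatory gene expression before calling the cells harmful, because they may serve resorption or repair.

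Evidence for the sponge effect is limited, so let your own implant contrast, which includes the buffer, establish its size. Meanwhile, write that BMP-2 added no detectable macrophages and that the soaked sponge is a likely contributor you cannot yet separate from surgery.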